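Have you noticed how much good conditions can hide? A breast cancer line may grow alike in several mouse strains when placed in the mammary fat pad, which possibly gives it extra support. Put it under the skin, and large differences between the hosts appear.

Or take cultured neurons, which survive a considerable cut in glucose. With glycolysis inhibited, that cut increases death, possibly because too little fuel now gets through. Host background and glucose supply each look unimportant until life becomes harder.

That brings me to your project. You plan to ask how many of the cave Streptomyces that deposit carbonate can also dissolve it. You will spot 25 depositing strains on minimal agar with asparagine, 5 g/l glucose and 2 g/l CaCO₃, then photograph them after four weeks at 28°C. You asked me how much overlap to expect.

Your strains will meet only plenty, and a test without hardship can miss whatever hardship brings out. Your medium resembles the fat pad or the uninhibited culture, with the cave's lean diet left out. I would expect halos from only a minority, which could persuade you that the two abilities seldom coexist even if they usually do.

My confidence comes from these bacteria more than from the analogies. Glucose suppresses clearing in many of them on minimal agar, and we don't know why. On dilute nutrient agar it promotes clearing, so not just any sugar-free plate will serve.

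Please make your main plate minimal agar with 2 g/l CaCO₃ and no added sugar, and run your present recipe beside it. Put all 25 strains on both, keep uninoculated controls, and note growth apart from clearing. Then report the overlap for each medium, and present the share that clears at least one as a lower bound.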